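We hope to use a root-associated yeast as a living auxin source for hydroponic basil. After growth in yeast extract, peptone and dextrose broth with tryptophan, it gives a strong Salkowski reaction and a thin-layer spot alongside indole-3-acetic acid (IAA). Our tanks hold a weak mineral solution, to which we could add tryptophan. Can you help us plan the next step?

An IAA result describes a microbe in one particular medium. Some Trichoderma producers yield no detectable IAA in dilute plant medium despite abundant tryptophan. That is untested for your yeast, so check before dosing tanks.

Set up your rich broth and actual tank solution in parallel. After 48 hours, move the cells into fresh portions with or without 10 mM tryptophan for another 48 hours. Record growth, and include uninoculated blanks and an IAA spike for recovery.

Acidify the filtrates to pH 3, extract with half a volume of ethyl acetate away from light, concentrate, and repeat your chromatography. Count a stained spot only if it has IAA's position and colour and tryptophan strengthens it. Other metabolites can co-migrate, and other indoles react with Salkowski reagent. Next, apply the extracts to Arabidopsis DR5::GUS seedlings for a day, comparing auxin reporter staining with solvent and pure IAA.

If only the rich culture is positive, do not count on auxin delivery in your tanks. Roots might change production, which you can investigate by mass spectrometry of solution from planted tanks with and without yeast.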